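An evolutionary biologist would naturally assume that a model which tracks the data closely has the right numbers in it. But impose discrete generations on a continuously growing culture, and you can match a strongly beneficial variant's spread while overestimating severalfold how often it arises. That rate soaks up the timing errors.

Now consider MRI maps of brain blood flow. The standard analysis sets the signal from cerebrospinal fluid to zero. Labelled water gets into that fluid anyway, so the neighbouring grey matter is awarded too much flow. In both cases, an estimate pays for an untested assumption.

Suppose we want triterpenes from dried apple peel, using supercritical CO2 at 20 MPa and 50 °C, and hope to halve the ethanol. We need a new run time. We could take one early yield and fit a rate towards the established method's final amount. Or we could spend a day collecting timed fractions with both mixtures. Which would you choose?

Look at what the first option decides in advance. The final amount is our discrete generations, our silent fluid, and the rate is left to pay. If less ethanol means less accessible product, we will call that slow extraction and overestimate what waiting buys.

The analogy cannot tell us that peel behaves this way. Marigold can plateau low in weaker fluid, but the literature is divided, and weak extractions sometimes continue until they have almost closed the gap.

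So spend the day. Run both mixtures for at least twice the normal time, plot cumulative yield against solvent volume, both per gram of peel, and give each curve its own plateau and rate. Then multiply the equal-time yield ratio by the weaker mixture's own gain. Half the yield, with a gain of 1.1, gets you only 55%. With a gain of 1.8, you reach 90%, and the longer run may be worthwhile.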